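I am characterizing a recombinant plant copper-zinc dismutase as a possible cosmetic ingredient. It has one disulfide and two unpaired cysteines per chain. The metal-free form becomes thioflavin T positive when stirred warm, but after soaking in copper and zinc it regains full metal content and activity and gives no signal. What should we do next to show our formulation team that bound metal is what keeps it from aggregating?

First establish whether soaking changed those cysteines. Copper can oxidize them for good despite normal loading and activity. Reconstituted human SOD1 can lose thiols and withstand stress that aggregates cell-loaded enzyme, though neither causation nor relevance to your protein is established.

Take enzyme straight from purification as your benchmark and determine its occupancy. Compare its maleimide-PEG band shifts with both treated forms. Find conditions that aggregate it, then test soaked enzyme there, before and after removing the metals. Claim stabilization by binding if thiols persist and removal restores aggregation. Otherwise, report benchmark versus metal-free enzyme.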